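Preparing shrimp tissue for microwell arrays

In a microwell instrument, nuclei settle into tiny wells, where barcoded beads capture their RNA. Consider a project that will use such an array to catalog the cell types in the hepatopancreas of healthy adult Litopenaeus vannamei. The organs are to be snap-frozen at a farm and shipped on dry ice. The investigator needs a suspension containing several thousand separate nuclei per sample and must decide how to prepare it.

Whatever the capture device, nuclei must reach it intact. Frozen tissues are usually extracted with detergent, but for this organ the better default is mechanical disruption alone, which yields smooth, round nuclei. Practical experience with Tween-20 is of nuclei too degraded to use. That experience rests on separate preparations, so handling or the organ's digestive enzymes may be responsible, and the work should be fast and cold throughout.

Two solutions are made from a stock of 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. The mincing solution contains 2 mL of stock, 20 µL of 2% BSA and 1.86 mL of nuclease-free water. The wash contains equal volumes of stock and nuclease-free water, with RNase inhibitor at 40 U/mL.

Between 10 and 50 mg of tissue is transferred from dry ice to 1 mL of mincing solution on ice, so that it thaws in the buffer. It is minced with spring scissors for one minute and pipetted for 30 seconds with a P1000, then for 30 seconds with a P200. The suspension is passed through a 40 µm strainer followed by a 20 µm strainer. The mincing well and both strainers are rinsed with another 1 mL of mincing solution, and 3 mL of wash is added. Nuclei are pelleted at 500 g for five minutes at 4°C and taken up in 20 µL of wash per milligram of tissue.

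An aliquot stained with trypan blue should show smooth, continuous outlines amid moderate debris. Such nuclei may nevertheless produce a failed library, and even a usable library may contain only a few hundred genes per nucleus.

Where samples cannot be replaced, spare tissue from two or three animals is first divided and processed identically with and without 0.03% Tween-20. Detergent is accepted only if it gives an equal or higher count of intact nuclei per milligram. The investigator should then confirm RNA quality, sequence a small run on the intended array, and proceed with reserve tissue still in the freezer.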